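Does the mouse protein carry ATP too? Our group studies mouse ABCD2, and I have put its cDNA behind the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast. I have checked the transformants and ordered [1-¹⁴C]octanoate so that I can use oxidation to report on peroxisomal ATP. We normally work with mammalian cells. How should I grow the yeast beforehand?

Most people would reach for oleate to induce peroxisomes, but that risks a false negative. The resulting oleoyl-CoA is an ABCD2 substrate and appears to crowd out ATP, even in washed cells. Instead, follow your glucose preculture with overnight growth at 28°C on 2% ethanol, without fatty acids or Tween 80. Enough β-oxidation remains for your readout. Compare against empty vector grown identically. The mechanism is inferred and may not hold for your construct, so add oleate to a second pair of cultures and see whether the gain shrinks.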